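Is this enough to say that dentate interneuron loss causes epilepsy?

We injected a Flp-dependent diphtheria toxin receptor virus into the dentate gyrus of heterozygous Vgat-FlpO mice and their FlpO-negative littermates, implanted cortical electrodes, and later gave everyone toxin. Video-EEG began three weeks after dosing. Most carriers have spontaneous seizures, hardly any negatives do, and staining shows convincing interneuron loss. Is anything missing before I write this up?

Best answer: Heterozygous Vgat-FlpO mice can seize after injection and implantation with no ablation at all, and in some circumstances over half do. Their rates can resemble those seen weeks after ablation, which is when you recorded. Your groups differ in both genotype and cell loss, and staining cannot tell you which produced the seizures.

For now, report the seizures and state that ablation cannot be separated from the line's susceptibility. To test causation, run a new cohort.

1. Randomize carrier littermates to ablation or control, with identical surgery. This comparison matters most. Report negatives separately.
2. Include two carrier controls: receptor virus with saline, and reporter virus with toxin.
3. Allow two weeks of recovery, then record at least a week of continuous video-EEG before dosing. At r seizures daily, the chance of seeing none in T days is exp(−rT), and clustering raises it, so record longer if seizures are rare.
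4. Keep recording through dosing and for at least four weeks afterward, analyzing each week separately. Widespread hippocampal ablation can cause severe clusters in week one, followed by a lull and only a modest later excess.
5. Calculate the mean change from baseline in seizures per day for ablated carriers, and subtract the mean change for control carriers. The fraction of mice seizing may already be too high to be informative.
6. Check that control rates stay stable and whether baseline frequency predicts the response.

If mice seize at baseline, you can claim at most that ablation worsened epilepsy. Early prolonged seizures may also contribute to later ones.

The evidence for this background is thin. The insertion may weaken inhibition, but surgical injury or a colony mutation could contribute. If your own identically operated, unablated carriers stay seizure-free under adequate monitoring, the concern recedes.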